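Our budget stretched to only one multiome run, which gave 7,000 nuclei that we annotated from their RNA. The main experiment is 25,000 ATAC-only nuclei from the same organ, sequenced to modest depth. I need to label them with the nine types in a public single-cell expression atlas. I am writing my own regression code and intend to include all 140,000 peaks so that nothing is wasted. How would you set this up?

I would change the predictors before writing any regression code. At modest depth, detecting a particular open peak is largely luck. Adding up fragments per gene loses remote regulatory sites, yet often gives the model steadier information and can reduce mistakes.

For both ATAC datasets, count from 2 kb upstream of each gene through to its end, and apply one normalization. Call these gene activity matrices Z.

You then need two partial least squares fits. The first predicts nine +1/−1 label columns from normalized atlas expression; try nine components, then tune by cross-validation. Apply it to your multiome RNA and rescale the output into continuous scores S. The second fits S ≈ Z_multiome C. Rescale Z_query C, and the winning column names each nucleus.

This advice rests on little data, and sparsity is only the likely explanation. Set aside some multiome nuclei, reconcile their labels with the atlas, and compare genes against peaks by mean per-type error. With one run, that check cannot reveal batch effects, so it may be optimistic.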